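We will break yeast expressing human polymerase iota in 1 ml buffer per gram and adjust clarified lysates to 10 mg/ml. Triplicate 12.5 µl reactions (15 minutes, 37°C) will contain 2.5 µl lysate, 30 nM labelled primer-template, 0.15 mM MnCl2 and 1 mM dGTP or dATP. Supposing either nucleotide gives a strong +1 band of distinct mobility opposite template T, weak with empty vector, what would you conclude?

The main thing to establish is whether the band in the dGTP reaction really contains G, since a crude lysate brings its own nucleotides. Yeast dNTPs are roughly tens of micromolar in the cell. After breakage, adjustment to 10 mg/ml and fivefold dilution into the reaction, I would estimate around a micromolar or less. That could extend some of a 30 nM primer, but it is competing with about a thousandfold excess of added dGTP, which polymerase iota uses readily opposite T. Carried-over ATP will be more abundant, but is a much poorer substrate. More decisively, if a lysate nucleotide supplied the +1 product in both reactions, the bands would run together. Their distinct mobilities show that the product follows the nucleotide you added.

Yeast polymerases could also contribute, particularly as manganese relaxes their fidelity. To explain your result, though, they would have to give a similarly strong band in the empty-vector lysate at the same protein concentration, and they give only a weak one. A large induction of a host misinserting activity is far less likely than the expressed enzyme doing what it is known to do.

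The remaining limit is quantitative. With 1 mM nucleotide and 15 minutes of incubation, both reactions may be near their plateau, so equally strong bands could conceal quite different insertion efficiencies. That matters only if you want to rank the two nucleotides.

I would conclude that your yeast produce active human polymerase iota, and that under these manganese conditions it inserts both the correct A and the incorrect G opposite template T, with the weak vector bands representing host background. The experiment supports that as planned. A claim that G is preferred, or a numerical error rate, would need initial rates across nucleotide concentrations or a direct competition assay.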